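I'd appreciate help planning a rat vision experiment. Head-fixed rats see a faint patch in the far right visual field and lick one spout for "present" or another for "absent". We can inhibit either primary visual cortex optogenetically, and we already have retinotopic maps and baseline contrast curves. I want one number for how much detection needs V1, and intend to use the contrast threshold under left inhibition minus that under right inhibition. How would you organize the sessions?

I would build them around inhibiting both sides at once, alongside each side alone. Inhibiting one hemisphere may unbalance competing downstream circuits, so left inhibition encourages "absent" while right inhibition encourages "present". Your difference would add these biases together and label the sum visual loss.

Randomly mix left, right, bilateral, off-brain light and no-light trials at every contrast, including blank screens. Keep power per site constant, and record to confirm similar suppression.

For each condition, fit P(present) = 1/(1 + exp(−(b0 + b1 × contrast))). The intercept b0 captures bias and the slope b1 captures sensitivity, whereas threshold, −b0/b1, confounds them.

Use no-light trials as the reference. Pure visual loss predicts little change with right inhibition and a bilateral deficit at least as large as the left one. Imbalance predicts opposing changes in b0 and false alarms that vanish bilaterally. You may find both.

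The supporting evidence comes from mouse whisker detection, and laboratories disagree, so establish cancellation in your rats first. Your number is then the bilateral slope loss, which could be modest.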